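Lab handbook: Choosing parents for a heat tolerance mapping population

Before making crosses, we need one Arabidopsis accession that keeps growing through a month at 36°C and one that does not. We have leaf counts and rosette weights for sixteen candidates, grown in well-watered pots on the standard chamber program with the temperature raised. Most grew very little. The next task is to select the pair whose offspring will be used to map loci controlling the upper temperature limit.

Poor growth at 36°C does not establish a heat limit unless the air was humid. At ordinary chamber humidity, even watered plants can fail, so a cross based on these scores might map responses to dry air.

1. Rescreen at 80% relative humidity or higher, because this permits vegetative growth at 36°C, probably by reducing water loss. Pilot it with wild type, since the threshold is only loosely established.
2. Log conditions at plant height throughout, as setpoints can mislead. Recheck temperature after adding a humidifier or vented covers.
3. Transfer seedlings after seven days at 17°C and score new leaves for 25–30 days to capture sustained growth.
4. Keep controls at 22°C and 60% humidity, which gives similar evaporative demand.
5. Compare failing candidates at two humidities at 36°C. Choose a sensitive parent that still fails in humid air while the tolerant parent grows, and score their offspring in that same humid air.
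6. Make crosses near 22°C, because plants at 36°C are sterile and even 29°C roughly halves seed yield.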